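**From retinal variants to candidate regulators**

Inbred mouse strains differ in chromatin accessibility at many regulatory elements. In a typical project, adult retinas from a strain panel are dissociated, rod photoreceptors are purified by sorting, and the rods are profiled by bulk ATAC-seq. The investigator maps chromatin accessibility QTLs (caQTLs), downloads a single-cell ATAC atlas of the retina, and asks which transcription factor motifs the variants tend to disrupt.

Hastily splitting these variants by the atlas's cell types would weaken the tests and could credit effects in rods to cells that were never sampled. Such splitting helps in mixed tissue, where unrelated peaks dilute a factor specific to one cell type. These libraries contain only rods, so the usual pooled comparison is right. Score both alleles of every caQTL and of tested, non-associated SNPs across all rod peaks. For each motif, use Fisher's exact test to ask whether caQTLs alter it more often, then correct across motifs.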